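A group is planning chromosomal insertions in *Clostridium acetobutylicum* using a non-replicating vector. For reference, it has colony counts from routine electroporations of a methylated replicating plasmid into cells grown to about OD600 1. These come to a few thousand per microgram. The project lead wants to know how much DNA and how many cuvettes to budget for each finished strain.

An integrant requires both DNA entry and a rare recombination. The expected number per pulse is therefore roughly E × m × r, where E is transformants per microgram with a replicating plasmid, m is the DNA mass in micrograms and r is the relative chance of integration. Obtaining N integrants takes N/(E × m × r) cuvettes.

Because r is tiny, the present E may leave nearly every plate empty. Doubling DNA or cuvettes only doubles a poor chance, whereas cell preparation may raise E a thousandfold.

The main lever is culture age. Take cells at OD600 0.2–0.25, and quintuple the volume to replace the missing biomass. Give them two ice-cold anaerobic sucrose-phosphate washes, resuspend in 1/200 of the culture volume and add DMSO to 10%. Use at least 10 µg of methylated vector per pulse and at least four hours of recovery.

Even then, budget for only ten to twenty integrants from a good transformation. The improvement has not held in every lab, so remeasure E with the new cells before fixing the schedule.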